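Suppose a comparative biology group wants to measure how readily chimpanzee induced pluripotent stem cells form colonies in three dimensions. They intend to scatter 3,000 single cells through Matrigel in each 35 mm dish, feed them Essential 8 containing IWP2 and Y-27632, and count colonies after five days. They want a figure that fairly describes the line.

**1. Would a low count show that this line is inherently poor at cloning?**

No, because the medium could be responsible. Human formative pluripotent stem cell-like cells seeded this way die even with Y-27632 present, and supplying serum albumin lifts their survival to about what CloneR achieves. That benefit is known for human cells, and results differ between labs, so it needs checking in chimpanzee cells.

**2. How should the group check?**

They should prepare Essential 8 with 10 µM Y-27632 and 2 µM IWP2 in two versions, one containing 1% weight per volume human serum albumin. For each version, they mix cell suspension with an equal volume of Matrigel in three dishes, allow 30–60 minutes at 37°C, and add 3 mL of matching medium. All supplements stay until day 5, when percentage cloning efficiency is calculated as 100 × colonies / cells seeded.

**3. Suppose only the albumin dishes grow well. What follows?**

The albumin-free medium was understating the line's ability. The group should adopt albumin plus Y-27632 and report that efficiency alongside the medium recipe.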